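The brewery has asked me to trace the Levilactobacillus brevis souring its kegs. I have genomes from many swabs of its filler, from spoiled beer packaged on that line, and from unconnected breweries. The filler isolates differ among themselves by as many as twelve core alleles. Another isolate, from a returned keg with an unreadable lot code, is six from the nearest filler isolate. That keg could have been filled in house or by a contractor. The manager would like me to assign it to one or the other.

It is tempting to blame the filler because six is less than twelve. But separate plants can harbor one lineage, and an outsider can be nearer to a filler isolate than its own divergent relatives are. A threshold would accept it, and UPGMA might too, since it assumes that all branches change equally fast.

What I need is the keg isolate's position by descent. I'll merge assembly-based and assembly-free allele calls, skip missing loci pairwise, and run neighbor joining, rooted on a related but clearly separate strain. I won't rely on assembly-free core calls alone, which may miss the few informative loci. I'll provisionally attribute the keg to the filler only if it lies inside the clade of filler and linked beer isolates, then confirm with whole-genome SNPs or whole-genome MLST.

I'm borrowing from limited Listeria experience, so the unconnected breweries are my check: their isolates should fall outside, separated by variants I can list. Exclusion wouldn't prove the contractor responsible. That would need its own swabs and shipping records.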